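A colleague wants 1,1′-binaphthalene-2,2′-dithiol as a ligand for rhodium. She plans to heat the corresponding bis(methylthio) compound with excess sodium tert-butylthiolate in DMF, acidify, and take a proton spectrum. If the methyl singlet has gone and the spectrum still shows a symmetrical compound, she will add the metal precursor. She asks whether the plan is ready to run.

The plan needs a sulfur count. With this reagent in DMF at 160 °C and an HCl quench, 5,5′-dicorannulyl-substituted 2,2′-bis(methylthio)biphenyl mainly forms a dibenzothiophene, shedding one sulfur. That outcome is unproven for her binaphthyl, but such a product would pass both of her NMR tests.

She should obtain a high-resolution mass spectrum of a quenched sample. The dithiol lies 28.031 below the starting mass, the disulfide 30.047 below, and the fused thiophene 62.019 below. She should add rhodium only when the mass and the isolated product's NMR agree on the dithiol.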